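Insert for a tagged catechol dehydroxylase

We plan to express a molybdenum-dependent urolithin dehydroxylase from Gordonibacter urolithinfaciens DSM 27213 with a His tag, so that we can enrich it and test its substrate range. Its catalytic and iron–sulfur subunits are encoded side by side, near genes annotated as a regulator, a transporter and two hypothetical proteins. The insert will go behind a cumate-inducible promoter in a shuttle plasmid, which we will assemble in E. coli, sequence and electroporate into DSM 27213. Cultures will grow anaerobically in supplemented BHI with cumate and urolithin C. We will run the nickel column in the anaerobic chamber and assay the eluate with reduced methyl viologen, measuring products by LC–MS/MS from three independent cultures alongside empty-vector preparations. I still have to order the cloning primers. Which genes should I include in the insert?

Putting the plasmid back into the strain the enzyme came from settles most of this. DSM 27213 already has the machinery to make the molybdenum cofactor, build iron–sulfur clusters and mature this particular protein. E. coli only has to carry the DNA, so its ability to produce active enzyme doesn't matter.

What the chromosome may not supply is enough of the partner subunit. Each catalytic subunit needs its own iron–sulfur partner, so if you overexpress it alone, the yield of complete enzyme should stop rising once the native partner is used up. Further induction would mostly give you unpaired, possibly insoluble protein. Methyl viologen might bypass part of the electron transfer chain, but it won't rescue a poorly assembled enzyme. That is a good reason to express the two together.

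The hypothetical proteins are the tempting additions, since either could be a maturation chaperone. However, both remain on the chromosome, and if they belong to this pathway, I would expect the urolithin C in your medium to induce them. A chaperone is also reused, so it needn't match the enzyme copy for copy. Maturation could still fall behind at high cumate, but the limit could just as well be cofactor supply, which two unknown genes are unlikely to fix. If one is instead a membrane anchor, your viologen assay should make it dispensable.

The regulator is unnecessary because cumate controls your insert, and the native copy still serves the native locus. The cells likewise retain their own transporter, and overproducing a membrane protein could cost you growth. Oxygen damage is addressed by working in the chamber, while your empty-vector preparations should reveal any native dehydroxylase activity that carries through the nickel column.

I would clone just the catalytic and iron–sulfur subunit genes, in their native order, with their ribosome binding sites and a His tag on the catalytic subunit. When drawing the primers, place the tag so that it doesn't disrupt any overlap between the genes or sit on a predicted signal peptide. I am fairly confident that this pair is all you need.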